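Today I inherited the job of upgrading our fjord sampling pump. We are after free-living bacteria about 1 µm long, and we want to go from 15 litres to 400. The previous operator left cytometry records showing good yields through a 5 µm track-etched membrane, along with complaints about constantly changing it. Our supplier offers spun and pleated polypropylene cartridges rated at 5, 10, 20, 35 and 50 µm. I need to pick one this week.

Twenty microns feels generous, but that number only tells me what gets stopped. Bacteria can snag inside fibrous material, even when it is pleated, and I might lose upwards of a third. I'll begin with the pleated 35, which can perform like our membrane. It isn't proven for our bacteria, so counts will decide. I'll run culture through the full rig at normal flow, replicating both filters, and calculate total cells out over total cells in. If the cartridge clearly trails the membrane, I'll try the 50. Bulk ordering waits until I've checked 400 litres of fjord water.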